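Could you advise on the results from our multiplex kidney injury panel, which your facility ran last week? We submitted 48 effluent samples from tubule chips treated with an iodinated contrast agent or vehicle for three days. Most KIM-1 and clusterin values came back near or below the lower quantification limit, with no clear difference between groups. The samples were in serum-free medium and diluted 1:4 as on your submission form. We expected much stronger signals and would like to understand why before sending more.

The likeliest explanation is that the samples were too dilute. A tubule chip holds few cells relative to the medium flowing through it, so a 1:4 dilution can easily push both markers below the quantification limit. These results therefore cannot tell you whether the groups differ. Before sending a full set, I would let us run six to eight retained samples, neat and at 1:2, including your highest dose and vehicle. If these are still low, collect into a smaller volume by recirculating medium or slowing the flow equally in all groups.

Protein loss is the next possibility, because dilute proteins stick to tubing and tubes in serum-free medium. Collect into low-binding tubes with BSA at a final 0.1 to 0.5%, spin out debris and freeze single-use aliquots at −80 °C. Comparing a known standard before and after passage through a cell-free chip will reveal losses in the device.

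There may also have been little response to detect. Contrast agents often cause only modest injury in healthy, well-oxygenated cultures, and some immortalised lines produce little inducible KIM-1. Include a positive control, such as 20 to 30 µM cisplatin for 48 to 72 hours, alongside LDH and a final live/dead stain in every group. You need that stain before concluding there was no injury, because some compounds kill tubule cells without raising KIM-1, even when the positive control raises it. Sample the luminal outlet before dosing and then daily, since an early peak can wash away.

Finally, concentrated contrast agent could interfere with the assay, although that would not explain the low vehicle values. Please send unused medium with and without it for spike recovery, where 80 to 120% is acceptable. We should also review the original plate's standards and controls.

If the neat samples are measurable and recovery is good, we can simply rerun the rest that way. If cisplatin injures the cells but both markers stay low, try NGAL or HAVCR1 and CLU qPCR on cell lysates. Please send your flow rate, collection interval and cell source with the pilot so we can judge the dilution needed.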